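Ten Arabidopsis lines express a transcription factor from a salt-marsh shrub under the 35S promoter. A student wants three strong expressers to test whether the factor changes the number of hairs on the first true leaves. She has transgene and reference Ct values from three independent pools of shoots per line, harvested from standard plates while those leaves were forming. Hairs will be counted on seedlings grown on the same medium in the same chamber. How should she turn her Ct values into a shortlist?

The usual approach ranks lines by expression on standard medium, and its flaw appears when the phenotype is scored under stress. Stress can deplete even a 35S-driven transcript and conceal the gene's effect.

To see why, suppose RNA is made at rate s and decays with rate constant k. Its steady abundance is A = s/k. Each PCR cycle roughly doubles the product, so Ct equals a constant minus log2(A), plus a term for sample input. Subtracting stable references removes that term:

ΔCt = Ct(transgene) − mean Ct(references).

Thus 2^−ΔCt is proportional to s/k under the conditions at harvest. A treatment that lowers s or raises k makes the earlier measurement an overestimate. That is why tolerance tests need RNA from treated and untreated plants, with lines chosen on the treated values.

Here, however, hairs form under the very conditions in which the RNA was collected. No treatment intervenes to change either rate, whatever the gene's origin. She should average ΔCt across each line's pools, take the three lowest, and count hairs alongside wild type.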